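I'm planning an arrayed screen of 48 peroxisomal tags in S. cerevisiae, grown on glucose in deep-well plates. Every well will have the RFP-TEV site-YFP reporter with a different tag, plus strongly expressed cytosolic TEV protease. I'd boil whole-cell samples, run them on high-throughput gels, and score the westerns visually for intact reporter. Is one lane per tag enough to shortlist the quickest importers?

Even replicate lanes could miss your winners. With this reporter, fast and slow tags can appear equally cleaved while imaging clearly distinguishes them, though the apparent equality hasn't been quantified or explained.

Move the cultures into glass-bottomed plates and measure peroxisomal relative to cytosolic RFP brightness on a confocal. Cutting before import strands RFP outside, so quicker tags score higher. Include known fast and slow tags, and let gels guide selection only if they resolve that pair. Shortlist by the brightness ratio, then verify your hits in an assay without protease.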